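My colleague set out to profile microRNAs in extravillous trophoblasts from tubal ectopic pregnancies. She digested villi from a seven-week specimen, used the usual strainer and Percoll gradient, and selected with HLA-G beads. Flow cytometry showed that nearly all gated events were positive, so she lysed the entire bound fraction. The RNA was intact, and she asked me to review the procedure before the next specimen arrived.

I advised adding a microscope step. Digested villi shed multinucleated pieces of syncytiotrophoblast that label dimly for HLA-G and can accompany the target cells throughout this procedure. Cytometry may exclude them or score them as positive, yet their microRNAs still enter the lysate. Carryover from ectopic tissue is not well characterised, so she should tally several hundred Hoechst-stained objects from her next eluate. She should then hand-pick the small cells with single nuclei, leave the bulky pieces behind, and check her collection before lysing it. The existing RNA should be labelled potentially mixed.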